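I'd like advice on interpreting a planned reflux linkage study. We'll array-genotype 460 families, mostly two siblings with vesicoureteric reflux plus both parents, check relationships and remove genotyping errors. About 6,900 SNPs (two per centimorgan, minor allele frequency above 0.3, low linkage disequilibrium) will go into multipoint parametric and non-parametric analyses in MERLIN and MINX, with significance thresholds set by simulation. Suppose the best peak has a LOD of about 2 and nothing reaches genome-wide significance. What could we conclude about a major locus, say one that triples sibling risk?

I'll start with the signal such a locus should give. With a locus-specific sibling risk ratio of 3, the chance that an affected pair shares no alleles falls from 25% to about 8%. Under an additive model, mean sharing rises from 50% to about 67%. With 460 pairs the standard error is roughly 1.6 percentage points, so I'd expect a Z near 10, or a LOD around 20.

Could the markers lose that signal? Two common SNPs per centimorgan, with parents typed, should recover roughly 90% of the inheritance information. Falling to a LOD of 2 would require losing about nine tenths of it, which is implausible outside a glaring coverage gap.

I also wonder about heterogeneity, but a locus that triples sibling risk across this population already has that dilution built in. A strong allele confined to a few families is a different claim.

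I'd conclude that a locus of that size is effectively excluded in the population and phenotype sampled, and support this with exclusion mapping and an information-content plot. A best LOD near 2 is ordinary for a genome scan by chance. Loci with sibling risk ratios around 1.1–1.3, and rare family-specific variants, remain entirely possible.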